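Two residues in the yeast kinase Cdc5 grip a phosphate on its docking partner. Mutating them cripples binding in vitro, yet substantial chromosomal recruitment remains in cells, possibly through an intact binding cleft and multiple docking sites. Docking then looks partly dispensable. Mistaking a partial defect for a complete one distorts every conclusion measured against it.

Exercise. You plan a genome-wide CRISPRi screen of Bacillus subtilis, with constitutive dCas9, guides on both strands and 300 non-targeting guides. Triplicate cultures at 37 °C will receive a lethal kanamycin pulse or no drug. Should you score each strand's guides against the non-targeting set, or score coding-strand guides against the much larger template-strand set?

Solution. The second option gains numbers by assuming that a poorly working tool does nothing. However, a responsive system can turn modest activity into a sizeable effect. The template-strand guide is our Cdc5 mutant, and its residual repression should show most at dosage-sensitive genes. In Staphylococcus aureus, such guides shift ribosomal genes toward tolerance of bactericidal antibiotics. For Bacillus this is a working prediction, but if it holds, the larger null will read high and swallow real hits.

Take the first option, and regard template-strand guides as partial loss-of-function alleles. They may provide the only evidence on essential genes whose strong guides are lost before the pulse. Calculate log2(stressed/untreated) and plot it by functional class to measure any ribosomal shift. Then examine log2(untreated/initial), where real knockdown should carry a modest cost. Finally, test protection by absolute colony counts, using inducible knockdowns tuned to about 50–90% of control fitness without stress.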